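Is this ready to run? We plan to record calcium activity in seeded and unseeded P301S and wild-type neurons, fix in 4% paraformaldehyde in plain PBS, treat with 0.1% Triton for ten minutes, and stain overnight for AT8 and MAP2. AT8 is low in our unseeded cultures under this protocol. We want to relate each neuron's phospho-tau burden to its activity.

Best answer: Whenever detergent comes before a measurement, ask what might leave with it. Unanchored molecules wash out, and their cells then look as though they never had any. In seeded P301S neurons, extraction can hide diffuse and punctate AT8 staining, so affected cells get counted as controls. Experience differs among labs, and people who extract should check against unextracted cultures.

That loss needs tau to be free to leave when the membranes open. Your paraformaldehyde comes first and contains no detergent, so the protein is already crosslinked in place when Triton arrives. This is ordinary permeabilisation, which lets the antibodies in.

Go ahead as written. Keep imaging settings the same across your four groups, and score AT8 against the unseeded P301S baseline, blind to activity.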